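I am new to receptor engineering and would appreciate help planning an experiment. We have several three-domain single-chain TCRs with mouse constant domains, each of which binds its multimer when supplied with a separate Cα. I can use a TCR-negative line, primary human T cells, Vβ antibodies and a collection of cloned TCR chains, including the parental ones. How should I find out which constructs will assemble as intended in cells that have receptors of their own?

Most people would first coexpress each construct with an α chain in the TCR-negative line and discard whatever stains. However, almost any lone α gives rescue. What matters is mispairing that survives competition from full-length β and the intended Cα.

1. Silence each construct with a CDR3α point mutation. Verify that, with Cα, it expresses but loses multimer binding. Binding restored by intact parental α then demonstrates Vα replacement, whereas an unsilenced construct can bind just by borrowing Cα.

2. Select the parental α and several unrelated human α chains. Mouse or murinized ones exaggerate pairing with mouse Cβ. Pick a nonparental β from another Vβ family.

3. Express both construct versions alone (A), with Cα (B), with α (C), with α and β (D), and with α and Cα, with and without β (E).

4. Stain for the construct's Vβ and with cognate multimer. CD3 cannot identify mispairing once αβ receptors form, nor can Vβ once Cα is supplied.

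5. Calculate (D − A)/(B − A) from Vβ fluorescence. Favor low values, little restored binding by the mutant, and strong unsilenced binding in E. Never reject on C alone. The index is unvalidated and has no cutoff, so compare differences with replicate variation.

6. Confirm in primary T cells, which can reveal replacement that the line missed. Compare mutant plus parental α against mutant plus Cα as background. Test function with titrated peptide and endogenously processed antigen, since saturating peptide greatly magnifies the effect.

7. If mispairing persists, try a disulfide between Vα and the linker's C-terminal end, then retest. It can reduce replacement while preserving avidity, though Cα borrowing may remain.

This approach rests on few constructs and replicates, so repeat your own measurements independently. It does not establish clinical safety or extend to CD3ζ fusions.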